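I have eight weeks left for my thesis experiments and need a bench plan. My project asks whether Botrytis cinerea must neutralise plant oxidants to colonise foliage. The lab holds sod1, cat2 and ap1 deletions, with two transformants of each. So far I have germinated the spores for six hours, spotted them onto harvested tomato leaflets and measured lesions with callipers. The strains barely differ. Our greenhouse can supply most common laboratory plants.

Spend most of that time broadening the host range of your assay. Harvested tomato leaflets can hide much of the dependence you are studying, including an ap1 defect, so further repeats there could give you a confident but misleading negative.

Begin by checking unstressed germination and growth, and carry both transformants forward to see that they agree. A generally sickly strain says little about oxidants. Drop the six-hour incubation, which makes spores more tolerant and shrinks the effect of the plant's burst.

Request bean, Nicotiana benthamiana and Arabidopsis, and leave their leaves on the plants. Inoculate them and tomato with every strain at once. You need three runs, each with five plants per host and three or more sites per plant and strain.

Adjust suspensions to 100,000 conidia/mL. For tomato and bean, pipette 20 µL in Gamborg's B5 containing 25 mM glucose. For Arabidopsis, raise glucose to 50 mM and add 0.3% agar. For N. benthamiana, cover 10 µL of bean medium with a water-agar plug carrying spores.

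Between 48 and 60 hours, note which sites formed lesions. Take infected area minus droplet area, and divide by the parental average from the same host and run. Analyse strain, host and strain × host, accounting for plant and run. Present hosts individually if the interaction is supported, and describe any gene as unnecessary only under the conditions tested.

Finally, compare wild-type Arabidopsis with an RBOHD activation-impaired line, which is preferable to the knockout with its growth and hormone changes. Because the parent also benefits slightly, estimate R = (mutant/parent on impaired plants)/(mutant/parent on wild type) and its confidence interval. Values above one indicate preferential rescue, usually partial.

This choice of hosts rests on slender evidence. Try your cultivars early, and include uncut tomato leaves to help distinguish detachment from species.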